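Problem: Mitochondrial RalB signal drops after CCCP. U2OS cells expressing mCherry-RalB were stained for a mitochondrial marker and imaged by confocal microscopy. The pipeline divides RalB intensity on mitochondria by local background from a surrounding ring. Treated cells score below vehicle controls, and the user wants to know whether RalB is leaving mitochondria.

Draw intensity profiles across mitochondria in each condition. RalB puncta arriving alongside them brighten the background ring, which can turn recruitment into apparent loss. Overlap misses such puncta too.

If the peaks are offset, measure proximity in every condition. Filter and threshold both channels, then slide a window whose size was fixed on pilot controls. Average min(m/p, p/m) × (m + p)/(2u) over windows containing both signals, where m, p and u count mitochondrial, RalB and union pixels. This index is lightly tested, so also check puncta-to-mitochondrion distances against random placement within the same region.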